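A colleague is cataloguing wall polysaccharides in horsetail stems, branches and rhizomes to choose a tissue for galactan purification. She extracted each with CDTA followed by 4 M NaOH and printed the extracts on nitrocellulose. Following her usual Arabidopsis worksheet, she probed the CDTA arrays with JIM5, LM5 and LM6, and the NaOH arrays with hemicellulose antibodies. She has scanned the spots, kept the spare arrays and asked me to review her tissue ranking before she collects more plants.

The ranking should wait until she has probed the NaOH arrays for pectin. Her worksheet assumes that CDTA releases most of it, which holds for many plants but fails in some lineages. In spikemosses, homogalacturonan, galactan and arabinan epitopes all emerge mainly in NaOH. In horsetail, galactan and arabinan also appear to peak there, so she may have ranked her tissues on a minor part of the signal. The horsetail evidence is tentative, and her spare arrays can settle the matter for her own material.

I recommended the following work.

1. Run JIM5, LM5 and LM6 on both extracts of every tissue. Keep JIM5 on the NaOH arrays even though alkali removes methyl esters, because it can still recognize homogalacturonan after 4 M NaOH. In some horsetail tissues, expect roughly a fifth of its CDTA signal there.
2. Add LM19, an antibody for unesterified homogalacturonan, to catch anything JIM5 overlooks. Laboratories differ in how much JIM5 binding they see after alkali.
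3. Pilot the hemicellulose antibodies on both extracts too, since CDTA releases considerable mannan or xyloglucan signal from some plants.
4. Work out each antibody's alkali share as NaOH signal / (CDTA signal + NaOH signal). Choose unsaturated spots representing the same starting wall mass, and omit a combination only when its contribution is consistently negligible.
5. Challenge unexpected spots with increasing doses of the matching enzyme, such as galactanase for LM5, before probing. Genuine binding should fall relative to buffer-treated arrays.
6. Before rejecting a tissue as pectin-poor, analyze sugars in its starting walls, both extracts and the residue. Immunolabeled sections can expose pectin that neither solvent released.

She can then shortlist tissues using both extracts. The arrays remain semi-quantitative, so the shares will not give her a yield by mass, and the alkali spots will not reveal native esterification.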